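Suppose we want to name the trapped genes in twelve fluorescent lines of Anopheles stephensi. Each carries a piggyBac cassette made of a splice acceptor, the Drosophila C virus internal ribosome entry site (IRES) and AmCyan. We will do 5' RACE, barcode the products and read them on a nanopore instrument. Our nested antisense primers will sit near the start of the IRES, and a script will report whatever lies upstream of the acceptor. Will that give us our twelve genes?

Look at where those primers sit. They need the IRES to be present in the mature message. With this cassette in this mosquito, expect host exons to skip the designed acceptor, about 200 nucleotides before the AmCyan start codon, and join a cryptic acceptor only 15 nucleotides before it. The IRES leaves with the intron, and the animal can still glow. Long reads cannot recover a molecule that your primers never amplified.

The evidence for this is slim, so see what one of your own fluorescent lines does. Since you don't know its host gene, use RACE primed from the AmCyan coding sequence, which is present whichever acceptor is used.

First, make cDNA with an antisense primer inside AmCyan, and add your 5' adapter as usual. Carry along a tube without reverse transcriptase. Second, amplify with outer and nested antisense primers that also lie inside AmCyan. Third, sequence every product. Keep the unexpectedly short ones through the cleanup, since losing the IRES takes nearly 200 bases off the length.

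Fourth, change the script. Have it find AmCyan in either orientation and walk upstream until the read stops matching the cassette. That point is your junction. Fifth, trim away the cassette bases, map the remainder, and compare the boundary with the host's splice donors, remembering that a transposon can also land inside an exon. Sixth, confirm the insertion's position and orientation by flanking PCR on genomic DNA.

Now interpret what you have. If only the designed junction appears, IRES primers suit that line. If a downstream junction appears, stay in the reporter. If both appear, measure each separately, because PCR favors the shorter product. For the other eleven lines, start with all the antisense primers inside AmCyan, and let each line's sequences tell you where its junction is.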